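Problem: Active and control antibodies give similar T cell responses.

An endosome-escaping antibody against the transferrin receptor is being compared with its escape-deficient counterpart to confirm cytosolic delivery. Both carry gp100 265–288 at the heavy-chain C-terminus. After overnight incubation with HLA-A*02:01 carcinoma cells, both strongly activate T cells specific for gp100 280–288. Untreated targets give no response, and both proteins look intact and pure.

Reclone both fusions with 13–16 native residues after the epitope, ending at gp100 301–304. A construct that stops at the anchor, residue 288, can load surface HLA directly, making escape irrelevant. The extension blocks this shortcut until the cytosolic proteasome removes it. Use at least seven residues, since shorter tails can also prevent genuine presentation. These lengths are established for only one epitope, so test several at 0.2–1 µM. Keep the strongest that scores after 18 hours at 37 °C but not after 3 hours at 4 °C. Its escape-deficient partner should now give background.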